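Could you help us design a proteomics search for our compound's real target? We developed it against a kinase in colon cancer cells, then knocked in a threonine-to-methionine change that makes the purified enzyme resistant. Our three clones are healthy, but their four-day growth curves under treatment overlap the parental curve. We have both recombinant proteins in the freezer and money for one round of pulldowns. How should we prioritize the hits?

Overlapping curves can arise when resistance and sensitization cancel. A gatekeeper change can cost a kinase half its activity, with cells apparently staying healthy by depending on a second kinase. If your compound hits both, you could discard the correct target. I would hold the pulldowns until you have done the following.

1. Thaw both proteins and compare their phosphorylation of a separate substrate, without drug and corrected for enzyme amount. If methionine weakens the enzyme, seek a more active resistant substitution.
2. Screen the compound against paralogs and coexpressed pathway kinases, starting with those that have small gatekeepers.
3. Repeat the growth curves alongside a selective inhibitor of the best backup candidate, a backup-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug. Replicate enough to resolve 1.5-fold shifts.

If the clones are hypersensitive to the backup inhibitor but not to the other two controls, keep your original kinase among the candidates, although it remains unproven. Such compensation has only been inferred pharmacologically, so check that restoring kinase activity reverses the effect. If a fully active resistant allele still gives no protection, the search is much better justified.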